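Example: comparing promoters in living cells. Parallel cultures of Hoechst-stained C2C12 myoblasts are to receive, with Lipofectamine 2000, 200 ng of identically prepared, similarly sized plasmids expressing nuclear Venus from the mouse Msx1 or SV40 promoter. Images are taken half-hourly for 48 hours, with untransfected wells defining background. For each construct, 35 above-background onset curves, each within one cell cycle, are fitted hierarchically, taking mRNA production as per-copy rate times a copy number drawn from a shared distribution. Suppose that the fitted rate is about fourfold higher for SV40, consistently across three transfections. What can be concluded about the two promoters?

Fluorescence reflects per-copy transcription multiplied by active copy number, so unequal delivery is the first alternative to consider. Roughly, 200 ng of a 5 kb plasmid is 40 billion molecules, and nuclear uptake may vary tenfold or more between cells. Across 35 cells, however, such scatter leaves an uncertainty of roughly 20–30% in the ratio. Explaining the result would require SV40 cells to receive four times as many copies in all three transfections. With matched mass, size, preparation and reagent, that is implausible, and the shared distribution is reasonable.

Detection and saturation could alter the size of the gap. A weaker promoter needs more copies to clear background, so the selected Msx1 cells may be unusually plasmid-rich, while heavily loaded SV40 cells may run short of transcription factors. Both effects would tend to shrink the measured difference.

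Repeated Hoechst excitation could stress the cells, but both cultures receive the same exposure, and a fourfold promoter-specific effect is unlikely in cells that are still cycling. Venus maturation is likewise shared and fast relative to onset curves lasting hours, and fitting within one cycle avoids dilution at division.

The SV40 promoter can therefore be concluded to drive about four times as much transcription per plasmid as this Msx1 promoter fragment in expressing C2C12 cells under these conditions, assuming comparable reporter transcripts. The ratio may be somewhat conservative. Absolute per-copy rates depend on the assumed copy distribution, and the comparison does not measure the native Msx1 locus.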